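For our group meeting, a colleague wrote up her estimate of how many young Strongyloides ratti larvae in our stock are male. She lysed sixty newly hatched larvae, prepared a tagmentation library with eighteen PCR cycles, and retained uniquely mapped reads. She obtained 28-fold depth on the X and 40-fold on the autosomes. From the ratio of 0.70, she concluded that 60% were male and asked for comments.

This is an amplified library from a species whose X is about 20% GC, against 22% for the autosomes. That small difference is the suspected reason why pure females can also give roughly 0.7, as PCR disfavours very AT-rich fragments. Her sample may contain no males, and unique mapping offers no protection.

The effect may not hold in every lab, as results are mixed. She should process replicates of all-female infective larvae identically, take their ratio as b, and report 2(1 − 0.70/b), noting that this assumes equal DNA from each larva.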